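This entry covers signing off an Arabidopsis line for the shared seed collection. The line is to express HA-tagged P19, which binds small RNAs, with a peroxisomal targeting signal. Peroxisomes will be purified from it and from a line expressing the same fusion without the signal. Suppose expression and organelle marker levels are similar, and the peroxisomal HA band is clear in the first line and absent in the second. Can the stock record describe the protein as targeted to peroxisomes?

1. Look at the strength of the peroxisomal band. HA-tagged small RNA binders in Arabidopsis can deliver cargo while being barely detectable in purified peroxisomes. A faint or missing band therefore calls for comparing cargo with and without the signal before a line is rejected. Here the band is clear, so that problem does not arise.

2. Confirm that the band depends on the signal. Its absence from the control fraction, when both lines express the fusion, argues against simple carryover from the rest of the cell.

3. Record the hydroxypyruvate reductase marker levels. Similar amounts show that the empty control lane does not reflect a failed organelle preparation.

4. Accept the ordinary immunoblot. HA fusions can give a good signal-dependent band, and whatever weakens the band in other cases does not undermine this one. RNA probing, heavier loading and tag removal are unnecessary for this decision.

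5. File the blot images with the seed record, so that later users can see both controls, and enter the line as peroxisome-targeted.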